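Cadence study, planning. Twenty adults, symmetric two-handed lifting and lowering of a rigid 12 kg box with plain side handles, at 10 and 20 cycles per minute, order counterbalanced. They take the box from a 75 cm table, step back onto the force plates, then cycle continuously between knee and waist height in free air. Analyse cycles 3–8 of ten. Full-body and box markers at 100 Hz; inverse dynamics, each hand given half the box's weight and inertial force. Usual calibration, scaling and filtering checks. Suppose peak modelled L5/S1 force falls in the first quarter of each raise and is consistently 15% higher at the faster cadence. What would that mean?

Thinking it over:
Early in the raise, the box is low, the trunk is most flexed, and both are being accelerated upwards, so that is where I would expect the peak. Is the size believable? For smooth travel over half a metre, peak acceleration is about 0.3 metres per second squared at the slow cadence and 1.1 at the fast one. That raises the box's effective weight by roughly 8%. The upper body has its own inertial contribution, and sharper reversals or a slightly deeper bend could supply the remainder. Fifteen per cent is plausible.

The hand forces would be my main worry if the box ever rested on something, because I would be assigning its full weight to the hands while a shelf still carried part of it. Here, though, the table is left behind before cycling starts, and cycles three to eight are entirely airborne. The hands must supply the whole weight and inertial force throughout, and the box markers give me the acceleration directly.

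Could the equal split mislead me? The box is rigid and the task symmetric, so small left-right differences barely alter the sagittal moment at L5/S1. Any inward squeeze on the handles cancels across the body, and plain handles offer no hidden support. Nor can I make a good case for a processing artefact. The movement repeats at a third of a hertz at most, far below ordinary filter cutoffs, and there is no impact to smear. Ten cycles leave little room for fatigue, with order counterbalanced anyway.

I would therefore take the result at face value. Cycling this box faster raises peak modelled lumbosacral load by about 15%, most likely because reversing the descent of box and trunk demands more extensor effort. That is a statement about peak load in this task, including whatever posture people adopt at speed, and it does not quantify injury risk. I am quite confident in that interpretation and will run the study as planned.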